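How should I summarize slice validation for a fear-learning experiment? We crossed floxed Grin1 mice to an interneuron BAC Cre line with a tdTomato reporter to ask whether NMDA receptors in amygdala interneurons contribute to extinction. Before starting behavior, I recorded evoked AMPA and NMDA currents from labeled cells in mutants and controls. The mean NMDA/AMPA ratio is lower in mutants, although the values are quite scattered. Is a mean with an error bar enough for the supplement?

Scatter like this can arise because the reporter and Grin1 recombine separately. One event turns a cell red, whereas losing the receptor requires deleting both gene copies and clearing existing protein. A mean cannot distinguish partial loss everywhere from a mixture of null and normal cells.

Show every cell instead. With GABA receptors blocked, divide the pharmacologically isolated NMDA peak at +50 mV by the AMPA peak at −70 mV, using one stimulus strength, and confirm some with AP5. Draw a line at the lower limit of controls matched for age and lineage. Report the fractions with no current, with current but below the line, and above it. Include absolute NMDA amplitudes, because AMPA currents can grow.

You cannot borrow these fractions from another driver. In hippocampal neurogliaform cells, Htr3A-Cre leaves only about a quarter functionally null, while Nkx2.1-Cre gives almost complete loss with the same allele.

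If many cells escape, use them as within-slice controls, and remember that normal extinction would not show that the receptors are dispensable. If loss proves uniform, pool them.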